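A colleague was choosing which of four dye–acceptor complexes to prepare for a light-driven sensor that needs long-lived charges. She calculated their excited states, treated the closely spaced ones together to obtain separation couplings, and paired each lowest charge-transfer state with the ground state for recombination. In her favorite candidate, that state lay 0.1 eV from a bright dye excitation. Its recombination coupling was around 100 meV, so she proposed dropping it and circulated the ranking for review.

That large coupling beside a bright excitation is the warning. In two-state fragment charge difference, the ground-state gap magnifies mixing errors, sometimes inflating recombination couplings 30- to 100-fold despite good charge-transfer purity. Separation is less sensitive, changing up to roughly threefold either way. Because rates follow V², her ranking could reverse.

She should add the ground state to the joint treatment, diagonalize the charge-difference matrix, transform the Hamiltonian, and rediagonalize its neutral and charge-transfer blocks. She can then rerank using the couplings between blocks. Support is mixed, so she should verify stability with more states and measure one lifetime.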